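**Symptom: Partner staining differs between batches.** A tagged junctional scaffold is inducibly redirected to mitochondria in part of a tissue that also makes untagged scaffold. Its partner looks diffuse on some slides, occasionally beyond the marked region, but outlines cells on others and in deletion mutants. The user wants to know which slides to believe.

**Likely cause:** Both patterns may be real. Rapid trapping can dismantle complexes despite untagged scaffold, including in nearby untargeted cells. Partners may reattach within an hour, while deletion mutants may never show release.

**Remedy:** Keep the diffuse slides, and sort all batches by the delay before fixation. Repeat with no delay, then at one-hour intervals. Plot cytoplasmic intensity against distance on each side of the region, taking controls only from the baseline stretch.

**Check:** This explanation rests on one scaffold in one tissue, so verify it with uninduced samples and an independent removal technique.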